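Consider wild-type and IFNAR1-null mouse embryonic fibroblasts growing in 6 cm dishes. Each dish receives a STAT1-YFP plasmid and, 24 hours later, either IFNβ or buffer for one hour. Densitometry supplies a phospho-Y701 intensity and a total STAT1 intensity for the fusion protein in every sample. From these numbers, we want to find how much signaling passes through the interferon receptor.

Let R be phospho-Y701 divided by total STAT1. In a simple additive model, let b represent receptor-independent phosphorylation, s the contribution of secreted interferon, and i that of added IFNβ.

Wild-type cells give R = b + s at rest and R = b + s + i after treatment. Their fold induction is therefore F = 1 + i/(b + s). Null cells give R = b in both conditions, so F = 1.

Expecting blank null lanes amounts to assuming b = 0, yet STAT1 overexpression can make b substantial. Defective cells then show a band, and wild-type F slides toward one. Purifying the fusion leaves b intact.

The design follows from these expressions. Untreated lanes supply the denominator, and null lanes estimate b. A STAT1 dose series in null cells tests whether expression drives b, while comparing empty-vector and untransfected cultures of both genotypes tests for s.

Measuring endogenous STAT1 without transfection best minimizes both terms. Failing that, seek an expression level with little null signal and wild-type F well above one. Evidence about b is scant, it is negligible in some systems, and reducing expression is unproven, so measure it locally.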